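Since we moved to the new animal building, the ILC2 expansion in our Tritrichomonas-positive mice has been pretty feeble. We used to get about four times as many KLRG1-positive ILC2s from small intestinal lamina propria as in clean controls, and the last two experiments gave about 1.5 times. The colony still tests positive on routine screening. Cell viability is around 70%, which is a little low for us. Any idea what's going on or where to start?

My first bet is that the move changed the diet or microbiota, reducing protist numbers or their succinate output. A positive screen says little about either, and even quantitative fecal PCR can stay level while cecal numbers fall. Fermentable fiber matters here, so ask about chow, autoclaving, water treatment and any medication.

Start by comparing old and new absolute ILC2 counts. If the controls have risen, they may have acquired Tritrichomonas or another type 2 stimulus. Test those actual mice, and replace them if positive.

If the colonized mice have fallen, take three or four per group, count cecal protists and stain ileum for DCLK1. Cecal succinate is a poor substitute for that count, as it can stay high while the tuft response weakens. Low protist numbers call for restoring the old chow for three to four weeks, then recolonizing if necessary. Plenty of cecal protists but few tuft cells suggests altered metabolism or microbiota. Giving clean mice 150 mM succinate in drinking water for a week will show whether the circuit still responds. If it does, try the old diet plus cecal contents from a strongly responding donor.

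If tuft expansion is intact, the preparation is the likely culprit. Your 70% viability fits that, since inflamed, mucus-rich gut digests poorly and can lose disproportionately more cells. Process immediately, wash out the EDTA thoroughly, check the enzyme lot and shaker temperature, and limit digestion to about 30 minutes. Use counting beads, and confirm your gate with GATA3. Tuft counts can carry the project while you sort this out.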